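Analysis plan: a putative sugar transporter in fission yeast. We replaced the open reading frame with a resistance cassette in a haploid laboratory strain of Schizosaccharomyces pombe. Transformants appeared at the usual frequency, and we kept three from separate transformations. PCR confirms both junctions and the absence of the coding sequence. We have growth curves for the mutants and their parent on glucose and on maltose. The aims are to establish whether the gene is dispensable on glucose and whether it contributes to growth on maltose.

Agreement among independent deletion clones can mislead when the parent is a heterozygous diploid. There, editing or selection for survival can leave every clone homozygous across much of a chromosome, so their genomes must be compared with those of the parent and control edits. Our parent is haploid and has no heterozygosity to lose. The standard analysis therefore applies.

We will estimate each culture's maximum growth rate as the slope of the natural logarithm of blank-corrected optical density against time during exponential growth. Each mutant will be compared with the parent on the same plate and sugar. Replicate wells will be averaged, and the separate transformants will serve as biological replicates.

If all three grow on glucose, we will report the gene as dispensable under those conditions. A shared defect on maltose will be attributed to the deletion if restoring the gene corrects it.

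Suppressors and aneuploidy remain possible in haploids, although normal recovery gives no particular reason to suspect them. Any clone that disagrees with the others or fails to be rescued will be investigated separately.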